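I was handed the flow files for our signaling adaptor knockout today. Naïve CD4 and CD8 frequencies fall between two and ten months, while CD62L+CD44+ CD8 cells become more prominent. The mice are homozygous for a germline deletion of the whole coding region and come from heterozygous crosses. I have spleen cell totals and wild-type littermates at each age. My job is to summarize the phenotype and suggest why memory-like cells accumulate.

Can I take these CD44-high cells to be mutant? With a CD4-Cre line I would hesitate, since a few cells keep their floxed gene and can repopulate the animal as disadvantaged mutants disappear. These mice, though, inherited two null alleles. No T cell ever had an intact copy, so there is nothing to gain from genotyping sorted subsets.

I'll do the ordinary analysis. I'll gate naïve, CD62L+CD44+, and CD62L−CD44+ cells in each lineage, multiply their fractions of live cells by the spleen totals, and compare with littermates at each age, treating each mouse as one replicate. That will show whether the memory-phenotype pool has grown or merely takes up a larger share as naïve cells vanish.

If its numbers rise, I'll report an accumulation of mutant memory-phenotype cells. Altered differentiation and expansion in response to lymphopenia are both reasonable explanations. Because every tissue lacks the adaptor, I'll suggest mixed bone marrow chimeras next, to see whether the change is intrinsic to T cells and persists in a full compartment.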